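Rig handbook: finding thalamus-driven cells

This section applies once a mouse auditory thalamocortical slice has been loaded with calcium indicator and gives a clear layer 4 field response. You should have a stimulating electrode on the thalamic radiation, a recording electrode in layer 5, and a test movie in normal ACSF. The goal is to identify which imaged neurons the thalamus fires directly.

A hasty map includes cells fired by network bursts (UP states), or loses direct targets by weakening the stimulus.

1. Set a current that reliably evokes UP states in normal ACSF, because direct spiking often needs more current than bursts do. Evidence is limited, so check with an intensity series.
2. Apply about 4 mM CaCl₂ and 4.2 mM MgCl₂ in ACSF without phosphate or sulfate to suppress recurrence.
3. Confirm that bursts vanish and the early field potential is unchanged, showing preserved input. If bursts persist, retest both baths with less current.
4. Map in this solution, and patch some responders, since indirect responses may remain.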